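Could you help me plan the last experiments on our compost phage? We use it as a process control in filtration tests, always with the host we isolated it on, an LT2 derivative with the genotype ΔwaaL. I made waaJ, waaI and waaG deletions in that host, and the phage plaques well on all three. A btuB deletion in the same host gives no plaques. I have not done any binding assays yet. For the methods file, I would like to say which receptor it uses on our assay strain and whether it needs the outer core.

Your existing panel suits the question, and BtuB is the leading candidate. Core truncations give false reassurance when they also strip O-antigen from a smooth parent, opening access to a protein that was previously covered. Your parent lacks WaaL, the ligase that attaches O-antigen to the core, so it was rough before you deleted anything else. A side-branch deletion intended to preserve O-antigen would have nothing to preserve. I would finish with ordinary receptor mapping.

First, titrate one phage stock on the parent and all four mutants, using independent cultures. Divide each mutant's titre by the titre on your ΔwaaL parent. Efficiencies near one on the truncations mean that the missing sugars are unnecessary for plaque formation.

Second, return btuB on a plasmid, with an empty-vector control alongside. Recovery of plaques only with the gene will rule out an unrelated mutation as the cause of resistance.

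Third, measure binding on all these strains. Run a time course on the parent to choose the interval, taking 0.01 phage per cell and 20 minutes as starting conditions. Spin down the cells and count the phage left in the liquid. Treat a tube without cells identically, then calculate the adsorbed fraction as 1 − (supernatant titre / cell-free control titre).

Finally, read binding and plating together. If deleting btuB removes both and complementation restores both, report BtuB as the receptor. If the truncations bind normally, describe the outer core as dispensable. If they bind poorly despite normal plating, say that it probably assists attachment without being essential. Should the btuB mutant still bind, BtuB may act after initial attachment to something else.

Name the assay strain and its genotype in the file, since that is the host your conclusion covers. You need no additional LPS mutants for this purpose.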